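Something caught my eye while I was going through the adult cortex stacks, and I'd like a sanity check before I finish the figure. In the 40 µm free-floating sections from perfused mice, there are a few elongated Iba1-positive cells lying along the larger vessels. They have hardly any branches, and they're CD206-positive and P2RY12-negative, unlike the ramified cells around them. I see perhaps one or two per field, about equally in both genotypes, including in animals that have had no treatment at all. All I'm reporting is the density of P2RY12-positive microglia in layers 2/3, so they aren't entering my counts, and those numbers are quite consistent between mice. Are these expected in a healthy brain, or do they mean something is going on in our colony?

Yes, they're expected in a healthy brain. These are almost certainly perivascular macrophages, which normally lie along larger vessels and are elongated, Iba1-positive, CD206-positive and P2RY12-negative. They live outside the vessel lumen, so perfusion doesn't remove them. One or two per field, similar across genotypes and present in untreated mice, gives no reason to worry about your colony.

Your P2RY12 criterion already excludes them, so your microglial densities stand and you don't need further staining. Go ahead and finish the figure. If one appears in a representative image, mark it with an arrowhead and note in the legend that CD206-positive, P2RY12-negative perivascular macrophages were not counted.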